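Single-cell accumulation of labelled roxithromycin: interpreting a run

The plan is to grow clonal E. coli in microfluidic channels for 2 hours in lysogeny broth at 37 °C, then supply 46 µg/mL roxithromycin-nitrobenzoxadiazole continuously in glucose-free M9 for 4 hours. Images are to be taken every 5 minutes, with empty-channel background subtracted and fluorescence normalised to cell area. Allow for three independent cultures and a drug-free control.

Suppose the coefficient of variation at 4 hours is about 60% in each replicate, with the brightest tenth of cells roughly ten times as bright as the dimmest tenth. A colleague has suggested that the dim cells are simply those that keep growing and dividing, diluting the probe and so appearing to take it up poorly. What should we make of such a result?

I first want to know how much growth the colleague's explanation needs. Division alone splits probe and cell area together, so it barely changes fluorescence per area. Dilution requires new biomass. Even a fixed load of probe would need more than three doublings to fall tenfold, and continuous supply makes the requirement steeper.

Could these cells manage that? Glucose-free M9 provides no carbon source, and the flow removes leftover broth. I would expect some cells to finish divisions already under way, with little added mass. Even a generous full doubling would explain only about twofold, and the existing images will show whether dim cells elongated appreciably.

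I also wonder about unequal delivery along the channels, but a small molecule diffuses over such distances in seconds to minutes, so a tenfold gradient lasting four hours seems unlikely. Plotting brightness against position would expose one.

I would therefore read this as real, reproducible variation in accumulation of labelled roxithromycin among clonal, carbon-starved cells, with growth dilution contributing little. The measurement leaves open whether entry, efflux or binding accounts for the differences.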